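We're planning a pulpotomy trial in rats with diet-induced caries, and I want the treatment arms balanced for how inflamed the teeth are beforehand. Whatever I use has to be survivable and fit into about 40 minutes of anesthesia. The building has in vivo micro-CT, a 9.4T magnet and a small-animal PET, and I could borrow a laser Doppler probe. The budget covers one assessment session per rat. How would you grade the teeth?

I'd use micro-CT and stratify by lesion depth. It is only a proxy for inflammation, but none of these methods reliably grades pulpitis in rat molars.

Scan under isoflurane at roughly 20 µm, grade lesions as outer, middle or inner third of dentin, or exposed, and exclude teeth with periapical or furcal radiolucency. Randomize by rat within grades. At pulpotomy, record time to hemostasis as a covariate, and check your grades against histology in a few spare animals.

MRI is worth adding only if you already have a suitable coil and a histologically validated protocol. Don't grade by T2 brightness, since healthy pulp horns in young rats are also bright and peak signal changes little before exposure. Brightness spreading beyond the horn suggests advancing inflammation, and a dark zone at an exposure suggests severe inflammation. PET can't resolve the pulp, and gingival flow contaminates Doppler readings.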